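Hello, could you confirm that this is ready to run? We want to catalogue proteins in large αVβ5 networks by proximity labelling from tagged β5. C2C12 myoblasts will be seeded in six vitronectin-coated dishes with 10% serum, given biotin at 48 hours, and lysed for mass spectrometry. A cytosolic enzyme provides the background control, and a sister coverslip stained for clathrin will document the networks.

Not yet. Your readout discards all spatial information, so the sample's identity rests on the expectation that a receptor given its ligand will have built the right structure. Binding alone promises no such thing, and a bulk assay reports whatever the receptor happens to be doing.

At two days on vitronectin, that will largely mean focal adhesions, as big networks need about ten. You could end up listing paxillin and vinculin as network components. The coverslip wouldn't warn you, because clathrin spots occur with or without networks.

Change to fibrillar collagen I, which for unexplained reasons brings networks on within one to three days in these cells with serum. Neutralize it on ice to about pH 7.4, spread a thin film, set it for 30 minutes at 37 °C, and keep it wet. Before committing samples, check sister coverslips at 24, 48 and 72 hours for connected β5 and stonin1 staining, and use paxillin to see how much β5 remains in focal adhesions. Record clathrin coverage separately, expecting most of the network to have none.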